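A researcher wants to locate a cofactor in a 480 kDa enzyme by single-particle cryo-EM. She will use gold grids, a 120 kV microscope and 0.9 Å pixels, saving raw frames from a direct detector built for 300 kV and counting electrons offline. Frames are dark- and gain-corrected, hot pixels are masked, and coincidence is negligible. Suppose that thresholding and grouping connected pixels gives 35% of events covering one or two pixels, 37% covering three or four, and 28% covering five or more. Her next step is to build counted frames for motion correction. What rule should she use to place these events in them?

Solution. The usual rule assigns one count to each cluster's centroid. It works when charge spreads roughly symmetrically around the entry point, so we first need to explain why 28% of these events cover five or more pixels.

Merged arrivals are excluded by the negligible coincidence, so large clusters should not be split. Detector defects are also unlikely after correction and masking. The voltage mismatch remains. At 120 kV, electrons scatter more strongly in a sensor built for 300 kV, and some travel sideways or scatter back through the sensitive layer. They also tend to deposit more energy as they slow. Both the centroid and the brightest pixel of a large cluster can therefore lie well away from the entry point.

Would that error matter at this sampling? A miss of two pixels is 1.8 Å, half a period at 3.6 Å resolution, where she would want to recognise the cofactor's shape. A misplaced point contributes little signal at that scale but its full share of noise. Discarding large events is unattractive too, since those electrons have already damaged the specimen and still carry the coarse contrast needed for motion correction and particle alignment. Spreading each over its footprint preserves that contrast while suppressing its unreliable fine detail. Normalising the total prevents random energy deposition from becoming extra noise.

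She should therefore use a size-dependent rule, with every electron contributing a total weight of one. Events of one to four pixels go at their centroids, while events of five or more are shared evenly across their pixels, in floating-point frames.

I am fairly confident in this treatment of the extremes, but less sure of the boundary, because size alone does not measure positional error. Before processing everything, she should reconstruct a subset separately from each size class, using centroids, equal electron counts and common alignments, and spread the middle class as well if its fine detail fades markedly faster.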